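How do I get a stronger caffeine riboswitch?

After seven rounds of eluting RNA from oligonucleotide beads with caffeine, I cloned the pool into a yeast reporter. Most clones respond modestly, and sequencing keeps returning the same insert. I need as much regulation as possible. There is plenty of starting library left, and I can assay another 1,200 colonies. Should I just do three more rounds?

More rounds will probably give you more of that insert. Your protocol only keeps RNAs that first pair with the bead oligonucleotide. Any aptamer that uses the docking region in its own fold is penalised every round, even if it is the best regulator present.

Take the starting library through column SELEX too, provided you can tether caffeine without masking its binding groups. For about ten rounds, preclear on blank resin, bind to caffeine resin, wash with twelve column volumes and elute with roughly 500 µM caffeine. Wash harder once enrichment shows, and save each round.

Clone rounds six, eight and ten, presort for expression, and score single colonies as normalised expression without caffeine over that with it. Expect mostly duds, since columns reward binding alone. Keep going anyway, because you are hunting outliers. After 100 per pool, put the rest into the late rounds. Catching a one-in-250 clone with 95% probability takes about 750 colonies.

A better switch isn't guaranteed, as the evidence is slim. Retransform any hit and test its annealing to your beads to learn whether they were excluding it.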